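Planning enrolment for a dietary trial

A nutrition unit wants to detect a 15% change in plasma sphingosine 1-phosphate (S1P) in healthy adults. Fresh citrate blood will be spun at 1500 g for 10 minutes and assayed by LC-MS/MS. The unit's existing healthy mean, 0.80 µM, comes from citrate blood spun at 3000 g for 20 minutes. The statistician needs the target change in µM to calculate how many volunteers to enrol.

First establish the baseline under the new protocol. Since platelets store S1P, the gentler spin might seem certain to read higher. Yet a moderate spin can already remove the large platelet contribution, while 2000 g or more for 20 minutes can raise S1P slightly, possibly through release from compressed erythrocytes. Evidence for this rise is limited and results elsewhere are mixed, so check it locally.

1. Count residual platelets under both protocols. This step decides the direction of any adjustment. Settings alone cannot, because platelet removal differs between laboratories for unknown reasons.
2. If many platelets remain, the new baseline could be higher. Re-spin the separated plasma at 15,000 g for 10 minutes before freezing, count again, and keep that step in the trial protocol.
3. Once counts confirm removal, expect a baseline somewhat below the old one. A multiplier of 0.9, which is only a provisional guess, gives 0.72 µM and a target change of 0.108 µM.
4. Replace the guess by splitting each pilot donor's fresh blood between protocols. Assay with co-eluting deuterated S1P as the internal standard and calibrators in fatty-acid-free albumin.
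5. For each of the m donors, calculate d = ln(new/reference). The factor is F = exp(mean(d)), with confidence limits exp(mean(d) ± t × SD(d)/√m), where t has m − 1 degrees of freedom.
6. Confirm that old and new values treat the nominal 10% citrate dilution alike.
7. If possible, check the Spearman correlation with apolipoprotein M, expecting roughly 0.6 in healthy donors. High S1P with weak correlation suggests platelets or clotting. A good correlation cannot exclude the rise after hard spinning.
8. Calculate the target change as Δ = 0.15 × 0.80 × F. For 80% power at a two-sided 5% level, enrol about 16s²/Δ² people per arm, where s is the between-person standard deviation under the new protocol. Repeat at both confidence limits of F.

Assuming a higher baseline without evidence could inflate Δ and leave the trial too small.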